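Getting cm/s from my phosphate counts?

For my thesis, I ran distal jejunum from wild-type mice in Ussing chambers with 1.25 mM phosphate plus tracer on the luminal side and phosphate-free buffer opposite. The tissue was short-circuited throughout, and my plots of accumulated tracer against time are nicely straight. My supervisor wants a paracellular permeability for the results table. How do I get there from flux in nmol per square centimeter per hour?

Your counts got across by two routes, between cells and through them, and both give straight plots under short circuit. Jejunal NaPi-IIb is scarce and saturated at your concentration, but its capped output can still match or beat diffusion. For now, your table can only say "apparent total permeability."

To get the number you want, run adjacent pieces in opposite directions. One repeats your setup and gives Jab. The other gets 1.25 mM phosphate plus tracer serosally, with phosphate-free luminal buffer, and gives Jba. Keep both clamped.

If the confidence interval on Jab/Jba hugs one, a passive interpretation is reasonable. If Jab wins, the excess estimates active transport, and using Jab would exaggerate permeability by that ratio.

Either way, use P ≈ Jba/C. Your C is 1,250 nmol/cm³, so divide Jba by 1,250 and then by 3,600 for cm/s.

Don't borrow a correction factor, because the evidence is too slim to say what fraction is active in your tissue. Also remember that crushed edges or secretion through cells will push even the reverse estimate upward.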